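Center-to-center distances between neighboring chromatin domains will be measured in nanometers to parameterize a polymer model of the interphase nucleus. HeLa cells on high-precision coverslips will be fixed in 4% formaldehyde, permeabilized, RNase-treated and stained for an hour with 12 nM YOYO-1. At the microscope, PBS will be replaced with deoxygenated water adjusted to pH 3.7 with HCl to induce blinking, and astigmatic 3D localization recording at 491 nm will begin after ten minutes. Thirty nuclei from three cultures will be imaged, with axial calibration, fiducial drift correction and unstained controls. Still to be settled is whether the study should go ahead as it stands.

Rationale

The model requires distances that represent interphase chromatin, so each treatment matters to the extent that it moves domain centers. YOYO-1 lengthens and unwinds DNA as it intercalates, but at 12 nM in crosslinked nuclei, its local effects are unlikely to displace whole domains much. Formaldehyde, permeabilization and RNase can alter fine structure, although these are ordinary limitations of a fixed-cell measurement and can be stated with the result. Imaging into water also distorts the axial scale, which is a matter for the planned calibration.

The blinking medium is harder to dismiss. Water brought to pH 3.7 contains about 0.2 mM HCl, so the exchange lowers ionic strength several hundredfold while also dropping pH by more than three units. Chromatin is a charged gel whose packing depends on both. Removing salt strengthens electrostatic repulsion and favors swelling, whereas acid protonates protein carboxylates and some DNA bases, changing the charge balance and potentially favoring compaction. The net direction cannot be safely predicted, and cancellation cannot be assumed. Formaldehyde restricts movement, but leaves a deformable network with much of the DNA only indirectly tethered.

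None of the listed controls would reveal such a change. Fiducials track the coverslip, unstained cells report background, and a rearrangement completed during the ten-minute wait would look perfectly stable during recording. Thirty nuclei from three cultures would reproduce the same bias, which would then pass directly into the model's length scale. Distortion is a substantial risk, though its size is unknown.

The study should therefore wait for one paired comparison. Several stained nuclei will be imaged in PBS and again after ten minutes or more in the acidic water, using structured illumination, which needs no blinking, to compare nuclear dimensions and spacings between identifiable chromatin features. Agreement within the model's tolerance would support proceeding, although it cannot exclude changes below that resolution. A systematic shift would require moving the localization measurements to a neutral, physiological-salt switching buffer before any distances are collected.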